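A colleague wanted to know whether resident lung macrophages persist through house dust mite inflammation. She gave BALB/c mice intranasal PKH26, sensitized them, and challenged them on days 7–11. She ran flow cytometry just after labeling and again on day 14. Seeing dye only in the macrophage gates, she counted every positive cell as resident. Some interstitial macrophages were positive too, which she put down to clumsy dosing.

Both harvests miss the challenge week, when dendritic cells can briefly acquire PKH26 and inflate the resident count. Saline controls, monocytes and granulocytes may all stay clean meanwhile. She should harvest three or four labeled, allergen-exposed mice on day 8 and again on day 11, with labeled saline controls and an undyed, exposed mouse. She should separate dendritic cells by CD64 and MerTK before viewing dye and, if they are positive, reanalyze with stricter exclusion. Intranasal dye can also label cells gated as interstitial macrophages, so she should record that fraction as their baseline.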